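Dear Tomas,

Can the cautious choice be the one that loses the sample? Chemists extracting organically bound metals from rivers may avoid acid to protect the complexes. But at natural pH most of the molecules carry a charge and slip through the collecting cartridge, metals included. A safeguard can select against the very thing being collected.

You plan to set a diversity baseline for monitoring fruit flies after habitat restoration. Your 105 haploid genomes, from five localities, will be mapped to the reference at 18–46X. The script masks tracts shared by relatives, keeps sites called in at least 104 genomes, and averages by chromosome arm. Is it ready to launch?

Your own safeguard is the demand for near-perfect attendance. Such a rule skews a measurement whenever the absentees are distinctive, and here they are: variable sites fail most often, slipping away like the charged molecules. You would lose much of the variation, favour reference-like sequence and conceal the effect of depth. Against that low baseline, a later survey could suggest a recovery that never happened.

Before launching, move the strictness from sites to genomes. Score each pair at all sites that both possess, and graph distance against depth. Build the baseline from genomes beyond the bend where it flattens, roughly 25X in flies, though you must find your own. Use shallower genomes only for diversity relative to others sequenced about as deeply.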